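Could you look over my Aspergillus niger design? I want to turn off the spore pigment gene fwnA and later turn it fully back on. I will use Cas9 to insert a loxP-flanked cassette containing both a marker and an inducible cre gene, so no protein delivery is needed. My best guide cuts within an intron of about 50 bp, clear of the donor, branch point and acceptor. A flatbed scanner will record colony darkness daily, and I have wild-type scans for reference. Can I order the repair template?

Choose a new guide first, and insert about 7 bp upstream of a well-supported start codon, deleting nothing. However the cassette arrives or leaves, Cre leaves a 34 bp loxP. In such a short intron, this can substantially weaken expression despite intact splice signals, possibly by forming a hairpin. Your scanner could then record true excisants as failures. Upstream, the cassette can still switch the gene off, while the scar can be nearly harmless.

Use directly repeated loxP sites, minimise flanking cloning sequence, and write out the excised allele to confirm that it adds no start codon. Purify a targeted strain and verify pigment loss before inducing Cre. Afterwards, genotype with two flanking primers and one cassette primer. Clean excisants give only a product of wild-type length plus the scar.

Support for this placement is limited and other labs' results are mixed. Check it by scanning several confirmed excisants beside wild type and the disrupted parent, using equal inocula. Set your scoring day and threshold from both onset and final darkness.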